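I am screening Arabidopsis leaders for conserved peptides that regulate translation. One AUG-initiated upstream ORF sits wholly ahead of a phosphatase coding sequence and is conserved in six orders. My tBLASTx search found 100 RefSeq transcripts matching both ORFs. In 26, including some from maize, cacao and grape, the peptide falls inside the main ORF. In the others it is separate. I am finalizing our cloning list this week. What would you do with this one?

Clone it, and label it unresolved. Those distant fusions may look like misannotation, but real regulators can also be fused in about a quarter of transcripts. Your ratio, fused / (fused + separate), is 0.26, below the plant cutoff of 0.3. Confirm that known regulators pass in your RefSeq release, since evidence near that boundary is thin. Then compare the native leader with a version whose conserved region is frameshifted, preserving the start and stop. Higher normalized reporter activity per mRNA in the mutant supports repression, whereas no change is inconclusive.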